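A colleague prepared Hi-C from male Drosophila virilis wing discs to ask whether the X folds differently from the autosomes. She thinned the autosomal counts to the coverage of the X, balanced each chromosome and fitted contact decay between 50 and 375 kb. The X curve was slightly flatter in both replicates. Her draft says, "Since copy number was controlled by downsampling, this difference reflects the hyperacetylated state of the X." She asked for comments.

The X in these discs has no homolog lying alongside it, whereas the reference autosomes do. Downsampling equalizes reads but cannot unpair an autosome. Polymer modelling predicts that unpairing alone flattens decay, probably because the solitary fibre flexes more and reaches distant sites more often. This outweighs the steepening expected from simply losing inter-homolog reads, so the draft's conclusion does not yet follow.

She should model the X as a self-avoiding, semiflexible chain of state-labelled 10 kb beads. In one condition, she should tether two copies at roughly all active, three quarters of Polycomb and half of other beads. In the other, she should start them apart, untethered, and let them fold afresh with identical labels. Counting contacts within 160 nm over a few hundred trajectories gives slopes to set beside hers.

She should also compare inactive X chromatin with inactive autosomal chromatin, and add female discs. A male-specific shift in inactive regions would be consistent with unpairing. Since support comes from just one model, the draft should for now say that lost pairing and increased activity may both contribute.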